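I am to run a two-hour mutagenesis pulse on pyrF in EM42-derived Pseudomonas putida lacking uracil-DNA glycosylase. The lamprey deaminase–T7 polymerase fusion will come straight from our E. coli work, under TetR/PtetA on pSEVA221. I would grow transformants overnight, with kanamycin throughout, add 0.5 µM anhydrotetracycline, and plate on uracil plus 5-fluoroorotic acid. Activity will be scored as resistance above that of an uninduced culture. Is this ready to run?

Plasmid loss is the obvious worry, but continuous kanamycin covers that.

I am less sure about subtracting a control that contains all the machinery and is merely repressed. Things that are nominally off often keep working, and subtracting their output erases the very effect being measured. I remember the fly receptor Draper, whose classic "null" still makes some protein. Neurons are pruned nearly normally in it, so the receptor looks less important than it is.

My uninduced flask could be that sort of null. Both flasks would mutate overnight and through the pulse, and their resistance would be similar. I might write off a perfectly active fusion, and there would never have been a pulse at all.

Nor can I count on a small leak. This cassette on this low-copy plasmid can be virtually constitutive in EM42 derivatives, although it is well controlled in E. coli. The cause is unknown and the evidence narrow. Other labs' Tet systems range from leaky to tight in this species, so I need to measure ours.

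The run waits until I have put GFP in the same cassette and backbone. I'll do cytometry on both hosts at zero, one and two hours, with and without 0.5 µM inducer, and include empty vector. From the medians I'll calculate (induced − empty)/(uninduced − empty). If both peaks are bright and the ratio is near one, I'll change or retune the regulator before attempting a pulse, and score activity against a polymerase-only control in the same repair background.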